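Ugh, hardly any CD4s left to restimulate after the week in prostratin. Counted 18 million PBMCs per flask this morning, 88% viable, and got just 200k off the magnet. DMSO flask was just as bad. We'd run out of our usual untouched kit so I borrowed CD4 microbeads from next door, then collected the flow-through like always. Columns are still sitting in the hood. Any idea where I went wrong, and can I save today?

Your CD4s are almost certainly still in the columns, so you can probably save today. CD4 microbeads select positively, which makes the flow-through the depleted fraction.

Take each column off the magnet, put it over a sterile tube, add cold buffer (5 mL for LS, 1 mL for MS) and push the plunger through firmly. Repeat, spin at 300 g for 10 minutes, and resuspend in medium. Expect a few million per flask if the columns stayed wet.

Check viability and purity, rest the cells for an hour or two, then restimulate equal live numbers. The beads can stay on, but note the method change.

Keep the flow-through, because prostratin downregulates CD4 and some cells may have escaped capture. If it contains many CD3-positive, CD8-negative cells, or the columns dried out, culture it overnight while you find an untouched kit.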